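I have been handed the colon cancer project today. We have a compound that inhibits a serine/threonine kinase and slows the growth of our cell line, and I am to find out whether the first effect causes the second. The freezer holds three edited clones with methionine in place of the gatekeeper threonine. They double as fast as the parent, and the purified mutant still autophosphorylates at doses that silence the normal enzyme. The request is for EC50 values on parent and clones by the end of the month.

Normal growth does not mean a normal enzyme. My mutant could have lost half its activity while the cells lean on another kinase. If our compound hits that one too, resistance could vanish or reverse, and I would wrongly report off-target action.

So I first need drug-free phosphorylation of a separate substrate, per amount of enzyme, for mutant and wild type. Autophosphorylation can survive when that activity is lost. If methionine is weak, I will try other resistant substitutions.

Next I will test our compound against paralogs and coexpressed pathway kinases, starting with small gatekeepers. My plates need a selective inhibitor of the likeliest backup, a second target inhibitor that spares it and that the mutant resists, and an unrelated drug. Each gets R = EC50(mutant)/EC50(parent), with intervals from replicate log ratios.

Specific resistance would support on-target action. Hypersensitivity only to our compound and the backup inhibitor would suggest compensation, leaving the target question open. This explanation rests on drug responses for just one kinase, so I would check whether restoring full activity removes the hypersensitivity.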